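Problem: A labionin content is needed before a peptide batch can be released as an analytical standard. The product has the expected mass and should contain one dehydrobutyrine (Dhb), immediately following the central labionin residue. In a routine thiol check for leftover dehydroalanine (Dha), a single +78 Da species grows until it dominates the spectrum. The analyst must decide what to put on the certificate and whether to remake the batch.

Counting the labeled fraction as incompletely cyclized material could condemn a good batch. Labionin formation can make the adjacent, in-ring Dhb much more reactive toward thiols, despite the quaternary carbon beside it. Local distortion is the probable cause. The correct product can therefore become mostly adduct without containing any Dha.

1. Base the certificate on independent evidence. Confirm that iodoacetamide gives no +57.02 Da adduct and that fragmentation is suppressed within the ring. Then use hydrolysis, derivatization and LC-MS to distinguish labionin from lanthionine plus Dha, which has the same mass.

2. Prepare a linear control with alanine replacing the ring-forming serines and cysteine, and verify that its threonine is dehydrated. Do not mutate the threonine to remove the Dhb, since this can switch the product to lanthionine.

3. Establish that the Dhb is free. Some synthetases add histidine to it with no mass change, so protect or replace any such histidine in the test material.

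4. Incubate the product and control separately at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Record the +78.01 Da species after one and five hours. Harsher treatment could blur the contrast.

5. Calculate f = adduct/(adduct + unreacted), assuming comparable ionization, and compare k = −ln(1 − f)/t between the two times. For activated Dhb, expect a steady value of roughly 0.3 to 0.5 per hour. The control may remain unlabeled even though it contains Dhb.

If labionin is verified and one adduct grows steadily, the labeling is no reason to remake the batch. Report it as consistent with activated Dhb, and do not subtract it from the labionin content. Support for these rates is limited to one scaffold, so other positions and ring types need their own measurements.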